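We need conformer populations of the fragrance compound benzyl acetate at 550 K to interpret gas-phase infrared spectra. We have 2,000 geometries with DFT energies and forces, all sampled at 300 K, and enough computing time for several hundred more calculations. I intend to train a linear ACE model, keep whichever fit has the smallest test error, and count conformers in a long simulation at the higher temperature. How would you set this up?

Your populations will depend on regions that the cool trajectory barely visited, and the energy reference changes the fitted shape there. With the usual mean subtraction, separated atoms appear as stable as the molecule, and an unseen torsional barrier can become a hole that traps your simulation. Selecting by test error tends to favor that very model. Anchoring to free atoms imposes a deep binding well instead.

1. Run isolated carbon, hydrogen and oxygen atoms with the same functional, basis and numerical settings as your data. Use triplets for carbon and oxygen and a doublet for hydrogen. Call the energies E0(Z).
2. Build the targets E_bind = E_total − Σ N_Z E0(Z), with N_Z the count of each element. Expect minus several eV per atom. Do not center them or allow a free intercept, since either undoes the anchoring.
3. Hold the one-body terms at E0(Z) and train on energies and forces jointly. If your package subtracts references itself, give it raw totals.
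4. Put an inner cutoff on the many-body basis to suppress short-range oscillations, and add a low-degree pair basis for repulsion.
5. Minimize ‖Ψc − t‖² + λ‖Γc‖², where Ψ is the weighted design matrix, c the coefficients and t the weighted targets. Make Γ diagonal, with entries Σ(n^p + l^p) over each function's radial and angular indices.
6. Select λ and p using validation errors plus DFT torsion and stretch scans reaching beyond your data. Give up some force accuracy if that removes false dips.
7. Test new scans, simulate at 550 K and recompute snapshots with DFT before counting conformers.

That last check matters because the benefit for hot dynamics is inferred from sparse scan evidence. Force errors could still roughly double at your temperature, so spend the remaining budget on hotter training geometries, expecting only a partial improvement.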